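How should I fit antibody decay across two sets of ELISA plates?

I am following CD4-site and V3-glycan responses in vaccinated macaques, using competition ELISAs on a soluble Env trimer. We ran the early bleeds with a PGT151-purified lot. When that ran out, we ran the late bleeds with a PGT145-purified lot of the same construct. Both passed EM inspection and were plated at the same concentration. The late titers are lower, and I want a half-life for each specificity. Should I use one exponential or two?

Before fitting either, rerun early and late bleeds together on one antigen lot. Your time axis is confounded with the purification column.

Antibody columns enrich particular glycoforms, which can differ at epitopes remote from the capture site while looking identical by EM. PGT145 material may bind less CD4-site and V3-glycan antibody than PGT151 material, so some apparent waning could come from the antigen. This direction is known for only one genotype.

To choose the lot, divide one harvest among PGT145, PGT151 and the less selective 2G12, with identical size exclusion afterward. Compare all the main epitope clusters by SPR at equal capture, including VRC01 and PGT121. Look at binding levels as well as dissociation, and titrate Fabs to get occupancy: (maximum Fab response / captured trimer response) × (trimer mass / Fab mass). Site-specific glycan analysis can help interpret differences.

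Make enough of the preparation that preserves both epitopes to cover every bleed, and then compare decay models. Do not rescale the old plates with one control antibody, because each epitope can shift differently.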